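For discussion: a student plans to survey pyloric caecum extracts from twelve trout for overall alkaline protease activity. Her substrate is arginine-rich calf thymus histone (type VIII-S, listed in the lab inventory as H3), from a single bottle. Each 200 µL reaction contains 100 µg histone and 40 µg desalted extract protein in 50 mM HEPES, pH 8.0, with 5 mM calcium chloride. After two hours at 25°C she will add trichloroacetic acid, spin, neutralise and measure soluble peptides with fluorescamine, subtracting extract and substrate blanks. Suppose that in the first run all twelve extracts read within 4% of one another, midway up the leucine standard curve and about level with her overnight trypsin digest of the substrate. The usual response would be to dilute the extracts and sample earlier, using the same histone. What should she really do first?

Twelve fish agreeing within 4% suggests that something other than enzyme activity is setting the reading. Could it be the detection step? Exhausted fluorescamine or a saturated detector would flatten the results, but her samples sit midway up the leucine curve, so there is room above them. Background is also a poor explanation, since the extracts are desalted and both blanks are subtracted.

Then I wonder about the histone, because a substrate that stays soluble in trichloroacetic acid would undermine the assay at any dilution. That is chiefly a concern with lysine-rich H1, though. Hers is the arginine-rich fraction, which should precipitate, and any that stayed soluble would appear in the substrate blank. Might it report only trypsin? Its basic residues favour trypsin, but it also offers sites for chymotrypsin and elastase, and a preference for one enzyme would not make twelve fish identical. Nor would using a single bottle, which affects all samples alike without erasing differences in rate.

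That leaves the reaction running essentially to completion. She has 40 µg of extract from a very protease-rich tissue acting on only 100 µg of substrate for two hours, at a favourable pH and with calcium present. The overnight trypsin digest is only a rough marker of the endpoint, since a mixture of enzymes cuts different bonds, but landing near it fits. She is very probably measuring how much digestible histone she added, and another substrate at the same loading could run out just as readily.

I am fairly confident that the usual response is right. She should keep the histone and first run a pooled extract at, say, tenfold, hundredfold and thousandfold dilutions, sampling from zero to thirty minutes. She can then assay all twelve where the signal is linear with time, proportional to extract and well below the present plateau.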